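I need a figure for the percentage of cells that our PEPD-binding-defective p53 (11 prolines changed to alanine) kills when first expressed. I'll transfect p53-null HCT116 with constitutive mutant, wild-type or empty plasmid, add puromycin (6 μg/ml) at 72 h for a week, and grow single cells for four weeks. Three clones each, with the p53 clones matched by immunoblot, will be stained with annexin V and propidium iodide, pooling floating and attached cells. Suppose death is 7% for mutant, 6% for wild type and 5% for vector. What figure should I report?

Annexin V and propidium iodide tell you which cells are dying around the time you harvest them. With a constitutive construct, p53 expression starts within about a day of transfection, and any killing would largely follow over the next few days. Your staining comes more than five weeks later, after drug selection and cloning. By then, cells killed by the initial expression are long gone, and pooling the floaters only recovers recent deaths.

So which cells are you measuring? Each clone descends from a cell that tolerated the construct, perhaps through low expression, an altered transgene or a weakened death response. Matching by immunoblot only matches those survivors to one another. The mutant could have killed almost none of the original cells or nearly all of them, and you could still get 7%, 6% and 5%. Wild type sitting so close to vector fits that kind of selection.

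That means you have no figure to report for initial killing. The 7%, or two percentage points above vector, describes ongoing death in established clones, and that small gap may just be clonal variation.

To get your number, put the constructs under doxycycline control, establish the lines uninduced, then induce and stain at roughly 24, 48 and 72 hours against uninduced and vector controls. More quickly, transfect transiently with a fluorescent marker and score death among marked cells over the same period, floaters included.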